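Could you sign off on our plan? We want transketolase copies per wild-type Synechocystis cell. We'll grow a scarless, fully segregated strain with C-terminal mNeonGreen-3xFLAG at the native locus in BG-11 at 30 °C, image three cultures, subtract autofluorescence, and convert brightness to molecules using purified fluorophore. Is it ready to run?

You would be counting in one strain and reporting on another. Attaching a label can change how much of a protein a cell holds, even with its regulatory sequences intact, and calibration only tells you how many molecules remain.

In Synechococcus elongatus, this tag tends to roughly halve a protein's abundance, possibly through degradation. The evidence is thin and may not transfer to Synechocystis, but I would suspect that your figure will understate the wild type.

So add one measurement before you run it. Grow about four cultures each of the tagged strain and its parent side by side. Compare whole-cell lysates by mass spectrometry, using transketolase peptides common to both and normalizing to the bulk proteome. Doubling is only a provisional default for S. elongatus, so divide your count by the tagged-to-wild-type ratio that you measure yourself.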